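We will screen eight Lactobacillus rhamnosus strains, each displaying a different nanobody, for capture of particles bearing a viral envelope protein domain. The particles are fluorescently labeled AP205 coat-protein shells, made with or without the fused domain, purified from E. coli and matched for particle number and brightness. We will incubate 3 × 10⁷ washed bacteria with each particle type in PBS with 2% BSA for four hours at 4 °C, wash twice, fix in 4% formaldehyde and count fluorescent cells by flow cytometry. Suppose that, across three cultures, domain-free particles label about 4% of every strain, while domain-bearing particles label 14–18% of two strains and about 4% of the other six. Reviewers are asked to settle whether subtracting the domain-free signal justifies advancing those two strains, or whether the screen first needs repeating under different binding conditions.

The domain-free particles label every strain at about 4%, so the two candidates are not simply better at catching AP205 shells. Greater autofluorescence or a general tendency to clump should also have raised their domain-free values. Particle number and brightness are matched, which removes the obvious reason for one preparation to score higher.

Subtraction alone does assume that adding the domain leaves nonspecific sticking unchanged. A fused domain could alter charge, aggregate the particles or bring along E. coli contaminants, and the bare shell would control for none of that. The way to expose it is to offer the same domain-bearing preparation to comparable bacteria carrying other nanobodies, and your screen already does so. Six strains stay at 4% with either particle, so general stickiness of that preparation does not explain the result. An unrelated adhesin peculiar to just those two strains is conceivable, but nothing given points to one, and different binding conditions would not be a direct test of it.

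Could the conditions have manufactured the difference? Four hours in the cold limits growth and changes in display, BSA reduces nonspecific adsorption, and fixation follows the washes, so it is unlikely to trap much free particle. All strains received the same treatment. Those conditions might miss a weak or rapidly dissociating binder, but that limits what you can say about the six negatives without undermining the two positives.

Labelling only 14 to 18% of cells could reflect uneven display, limited access through the cell wall or the detection threshold. It prevents you from reading the percentages as affinities. It is nevertheless 10 to 14 percentage points above background, about fourfold, and it holds across three cultures, which is enough for a screen meant to select candidates.

I am confident that these results support domain-dependent capture by those two strains under the conditions tested. Advance both, without repeating the screen.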